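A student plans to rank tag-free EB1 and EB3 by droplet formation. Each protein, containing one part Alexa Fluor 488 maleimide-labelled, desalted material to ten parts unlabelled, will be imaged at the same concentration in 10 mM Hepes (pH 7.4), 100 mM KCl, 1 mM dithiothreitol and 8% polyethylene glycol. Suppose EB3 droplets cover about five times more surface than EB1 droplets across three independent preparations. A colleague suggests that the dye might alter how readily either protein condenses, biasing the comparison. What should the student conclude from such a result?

Let's imagine the ranking turned out to be wrong even though all three preparations agreed. We would look for something repeated in every preparation, and labelling fits. Alexa Fluor 488 adds a charged aromatic group to cysteines, and EB1 and EB3 need not be modified at equivalent sites or to the same extent. Repetition would reproduce that bias.

Now we size it up. Only one molecule in eleven, about 9%, comes from the labelled stock, and desalting removes most free dye. The dye is small relative to the protein and very water-soluble. If labelling stopped those molecules from condensing entirely, we would lose about 9% of the effective concentration. To get a fivefold difference from that, we would need both proteins sitting very close to their condensation thresholds, where coverage would also tend to swing between preparations. Alternatively, the labelled minority would have to drive condensation strongly for just one of two related proteins. Neither is likely given a large, consistent difference.

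We might also ask whether unequal brightness could make us miss EB1 droplets. We are measuring area, though, so modest differences in labelling should mostly shift the apparent edges of droplets that are clearly above background, with far less than a fivefold effect.

We should conclude that EB3 forms droplets more readily than EB1 at this concentration in this buffer with 8% polyethylene glycol, and that the dye is unlikely to explain the ranking. The factor of five describes surface coverage and need not mean a fivefold difference in saturation concentration.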